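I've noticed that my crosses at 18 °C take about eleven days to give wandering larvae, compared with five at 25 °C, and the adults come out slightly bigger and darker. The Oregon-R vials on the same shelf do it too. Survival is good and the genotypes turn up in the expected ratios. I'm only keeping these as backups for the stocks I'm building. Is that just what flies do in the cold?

Yes, that's entirely normal. Development takes roughly twice as long at 18 °C, and flies reared in the cold grow larger and darker. Your Oregon-R vials, good survival and expected ratios all say that nothing is wrong, and the slower pace is ideal for backups.

- Expect about 19 to 21 days from egg to adult, and flip the stocks every four to five weeks.
- Keep two staggered copies, and check for mites, mould and drying food, since the vials sit for longer.
- Let weak stocks lay for a few days at 25 °C before moving them down.
- Score markers carefully, because Curly can be less obvious in flies raised in the cold.

As a bonus, females stay virgin for about 16 hours at 18 °C, so you can collect overnight.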